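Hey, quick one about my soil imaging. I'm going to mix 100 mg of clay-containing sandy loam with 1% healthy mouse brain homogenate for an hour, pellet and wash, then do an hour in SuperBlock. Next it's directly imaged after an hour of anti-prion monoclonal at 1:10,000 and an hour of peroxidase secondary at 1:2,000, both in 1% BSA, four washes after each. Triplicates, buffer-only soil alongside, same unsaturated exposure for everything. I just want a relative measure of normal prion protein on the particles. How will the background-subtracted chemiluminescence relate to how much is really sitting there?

My first thought is that clay binds proteins, so the antibodies could stick without any prion protein. But SuperBlock, BSA and repeated washing should suppress that, and your buffer-only soil measures what remains, along with any mineral-driven luminol signal. Brain coating would have to change that sticking substantially to defeat the subtraction, which seems unlikely when both soils are heavily blocked.

I also wonder about mouse IgG from the homogenate. If your secondary is anti-mouse, it could detect adsorbed IgG that the blank lacks. Brain contains little, especially after perfusion, but normal prion protein is scarce too. I wouldn't expect IgG to dominate, though one brain-treated sample without primary antibody would show its share and let you subtract it.

Then I think about lost signal. Soil absorbs and scatters light, and adsorption hides some epitopes, so you will see only part of what is bound, possibly a small part. That spoils a relative comparison only if the fraction varies between samples. With the same soil, mass and treatment, it should be fairly constant.

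So I expect the background-subtracted signal to rise with bound prion protein, roughly proportionally over a limited range, making it a reasonable relative measure. I'd spread the particles identically, image at a fixed time after adding substrate, and run a short homogenate dilution series, since binding or substrate can saturate before the camera does. I wouldn't convert it to absolute amounts using soil-free standards, or compare different soils without calibrating each.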